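A pharmacologist will naturally assume that whatever the zinc chelator TPEN stops must need zinc, especially if adding zinc restores it. Yet TPEN also removes copper, and added zinc prevents that too. Copper's work gets credited to zinc.

A yeast geneticist may likewise blame poor growth on guanidine's known target, the chaperone Hsp104. But at room temperature the usual dose has a separate toxicity, possibly involving sterols. Both reagents do more than their reputations suggest.

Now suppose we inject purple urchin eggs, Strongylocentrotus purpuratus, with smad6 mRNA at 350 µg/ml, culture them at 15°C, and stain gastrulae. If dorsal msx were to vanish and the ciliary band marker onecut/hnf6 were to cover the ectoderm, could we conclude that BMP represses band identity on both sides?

Again we'd be naming a pathway from an inhibitor's reputation, and awarding it the effects of anything else inhibited. BMP is our zinc, and Nodal, with its related Smads, may be our copper. Losing Nodal releases both sides, so we could invent a ventral role for BMP. Nor does msx help, since blocking either pathway removes it.

In Paracentrotus lividus, Smad6 below about 180 µg/ml expands the band only dorsally. Above about 220 it also silences Nodal targets, giving exactly our supposed picture. Those numbers needn't transfer, so run a wide dose series and stain for the Nodal target chordin soon after it appears. Include BMP2/4 and Nodal morphants for comparison, and draw conclusions about BMP only from doses that remove msx and spare chordin.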